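It seems safe, in fluorescence-guided surgery, to assume that background light declines with wavelength. Reflected lamp light can reverse that slope, however, and a fit restricted to falling backgrounds then probably underestimates faint tumour marker. Checking marker-free tissue exposes the problem. Whenever a model excludes a real contribution, its other terms are liable to take up the error.

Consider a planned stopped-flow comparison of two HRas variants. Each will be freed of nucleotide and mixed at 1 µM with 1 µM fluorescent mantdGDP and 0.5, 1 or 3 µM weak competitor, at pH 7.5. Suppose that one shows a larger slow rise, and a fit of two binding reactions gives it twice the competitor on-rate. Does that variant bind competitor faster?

The analysis fixes the sample's own slow contribution at zero, so any such background must enter the quantity being measured. The competitor's on-rate is as exposed as the marker estimate, although it should err upward, because extra slow amplitude looks like extra bound competitor. Unequal backgrounds could thus pass for unequal binding.

In the related KRas, a slow phase can occur without competitor, probably from 20–30% of the protein gradually becoming able to bind. HRas therefore needs its own blank. For each preparation, record protein with probe alone over the longest acquisition time, and fit one-step binding numerically. Wherever a rise exceeds the predicted tail, include a slowly exchanging non-binding state in a global fit of blank and competition traces before comparing on-rates.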